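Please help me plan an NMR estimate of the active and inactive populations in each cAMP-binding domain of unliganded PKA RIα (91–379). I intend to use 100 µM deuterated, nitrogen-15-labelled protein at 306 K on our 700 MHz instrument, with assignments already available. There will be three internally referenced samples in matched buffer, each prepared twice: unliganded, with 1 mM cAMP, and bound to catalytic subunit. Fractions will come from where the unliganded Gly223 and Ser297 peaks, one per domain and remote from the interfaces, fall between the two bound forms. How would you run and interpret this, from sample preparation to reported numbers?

RIα leaves E. coli holding cAMP too tightly for dialysis to remove, so it must be stripped, usually with urea, then refolded and gel-filtered. Any sites still occupied would generally give separate bound-state peaks, making incomplete stripping recognisable.

Once empty, the protein is less stable, and hours at 100 µM and 306 K give it opportunities to aggregate. Large aggregates mostly remove signal without moving the surviving peaks, so bias would require substantial reversible association or altered soluble protein. Fresh samples and short acquisitions should keep this manageable, and unchanged positions over time and on dilution would confirm it.

Meanwhile, each domain switches between conformations. A single reporter could sense something local, but glycine 223 and serine 297 lie away from the interfaces and should follow their domains' concerted switching. A local contribution would need to be a sizeable part of the endpoint separation to change the picture. A single peak lying on the line between the references, with agreement from a few other remote residues, makes that unlikely.

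The plan should therefore work. Keep the stripped protein cold and measure it first, using identical TROSY experiments for all samples, with a slight excess of catalytic subunit in the complex. Afterwards, add cAMP to the unliganded sample to confirm recovery of the bound spectrum. With nitrogen shifts scaled by about 0.2, project each unliganded peak onto the vector from the catalytic-subunit-bound peak to the cAMP-bound peak. The fractional distance is the active population, and the remainder is inactive. Report both preparations for each domain, with uncertainty of roughly 5 to 10 percentage points depending on peak separation, assuming fast exchange and essentially pure reference states.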